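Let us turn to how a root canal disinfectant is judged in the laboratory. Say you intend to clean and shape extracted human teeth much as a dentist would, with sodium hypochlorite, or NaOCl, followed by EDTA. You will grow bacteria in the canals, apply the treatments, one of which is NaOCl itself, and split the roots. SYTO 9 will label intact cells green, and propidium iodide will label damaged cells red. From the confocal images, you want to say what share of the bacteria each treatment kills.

A quick calculation of red over total fluorescence would count part of the tooth as dead bacteria. Root dentin prepared with NaOCl and EDTA fluoresces red after staining without ever being inoculated, and the more often you use NaOCl, the stronger the red. That pushes your ratio upward. One possible reason is that the two chemicals leave a porous matrix that traps dye.

So the first step, and the one I most want you to remember, comes long before the microscope. Prepare the roots without NaOCl. Irrigate with saline between files, remove the smear layer with sonically activated 17% EDTA, and finish with ultrapure water. Your bacteria will still colonize the dentin.

Second, leave some roots uninfected and take them through every treatment. Why bother, once the preparation is fixed? Because background also develops when the test treatment is the only NaOCl an EDTA-prepared root receives, though the evidence there is unquantified observation of infected roots.

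Third, image the uninfected dentin, with and without NaOCl, both before and after staining. Hold the settings identical throughout. Extra red before you add dye points to autofluorescence. Extra red only afterward points to dye binding. You need these controls whichever it is.

Fourth, separate dentin from bacteria before you score. There are no standard criteria for this, and the first thing to try is to estimate the background from the matching uninfected roots and exclude it. Only then calculate bacterial red divided by bacterial red plus green.

Fifth, where the signals will not come apart, confirm killing by culture, since a colony count owes nothing to fluorescence.

For our experiment, then, shape every tooth with saline and give each treatment its own uninfected roots. Expect red dentin in the NaOCl group, and account for it before you quote that group's percentage killed.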